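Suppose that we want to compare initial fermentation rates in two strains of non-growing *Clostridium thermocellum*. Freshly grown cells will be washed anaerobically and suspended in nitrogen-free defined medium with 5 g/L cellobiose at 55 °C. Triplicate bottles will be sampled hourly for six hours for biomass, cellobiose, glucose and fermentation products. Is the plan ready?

The design withdraws a nutrient and then measures performance, so a deficiency could masquerade as low ability. Retinal pigment cells offer a precedent, losing their nitric oxide response to red light when their buffer lacks fuel.

Here the candidate is nitrogen. Without it, *C. thermocellum* stalls with about half its cellobiose unused, possibly because certain glycolytic enzymes depend on ammonium. Extended assays therefore retain urea and restrict sulfur. But the stall takes about 24 hours to develop, and this experiment ends at six. It seeks initial rates and makes no claim about final conversion.

Nitrogen omission is thus suitable, and the plan can run as written. Calculate fermented cellobiose as moles consumed minus half the moles of glucose released. Divide by biomass and elapsed time, and compare the strains over the same intervals.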